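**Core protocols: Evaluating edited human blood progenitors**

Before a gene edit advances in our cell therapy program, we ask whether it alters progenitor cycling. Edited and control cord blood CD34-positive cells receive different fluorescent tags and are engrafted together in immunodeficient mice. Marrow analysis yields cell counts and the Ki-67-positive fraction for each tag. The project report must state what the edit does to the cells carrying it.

1. Split each donor's cells into target-edited, mock-edited and reference portions. Engraft one cohort with edited plus reference cells and another with mock-edited plus reference cells. The second cohort is needed because cells sharing marrow may compete for niches, so an edit can alter the very cells used as its standard.

2. Keep the reference batch, tag assignment, mixing proportion, cell dose and conditioning identical, so that none can explain a cohort difference. Make cohorts about equal in size, since mouse-to-mouse variation will limit precision.

3. Score cycling and absolute numbers within each tag, and graph all four populations. Avoid relying on percent chimerism, which rises whether edited cells gain or their companions lose.

4. Subtract the mock-edited mean from the edited mean. This gives the edit's effect on its carriers under competition, which is what the report asks for.

5. Subtract the reference mean in the mock cohort from the reference mean in the edited cohort. This reveals the effect on bystanders.

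6. Subtract the result of step 5 from that of step 4 to obtain the control-corrected competitive gap. Use it only for relative fitness, because unchanged edited cells beside slowed bystanders still give a positive value. Attach confidence intervals to all three estimates, with animals as replicates and engraftment experiments as blocks.

7. Verify that the two populations in the mock cohort behave alike, since disagreement suggests a handling or tag effect. Accept the reference as unaffected only when the step 5 interval rules out an important part of the gap.

8. See whether any bystander effect repeats across experiments and strengthens with a larger edited fraction. Engraft unmixed groups to learn whether the phenotype needs competitors. These checks matter because findings for a single mouse B cell receptor cannot predict size or direction in human grafts.

9. If the mock cohort is missing, describe cycling only relative to co-engrafted controls, because an intrinsic effect has not been shown.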